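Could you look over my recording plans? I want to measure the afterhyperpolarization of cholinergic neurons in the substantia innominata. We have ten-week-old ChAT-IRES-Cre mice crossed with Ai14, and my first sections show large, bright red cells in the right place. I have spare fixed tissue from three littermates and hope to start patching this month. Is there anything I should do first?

Stain that spare tissue for ChAT, because size and brightness cannot establish identity. Within your recording area, divide the number of cells positive for both ChAT and tdTomato by the total number of tdTomato cells. If you reach 95%, go ahead with your mice.

I expect you will. Although Ai14 retains a mark from Cre activity at any age, nearly all the cells it labels here with this driver are usually cholinergic. That is about as good as injecting adults with a Cre-dependent virus. Labs have had mixed results, though, and individual mice vary. Inspect each animal, reject any with obvious stray expression, and include biocytin in your pipette to confirm recorded cells afterward.

If the stain falls short, inject about 30 nl of AAV-hSyn-DIO-mCherry into adult ChAT-IRES-Cre mice lacking the reporter. Record four weeks later, once they pass the same stain and injected Cre-negative littermates show essentially no label.

Should you move on to GABAergic cells with Vgat-IRES-Cre, start with virus, since that cross can also mark most local cholinergic neurons.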